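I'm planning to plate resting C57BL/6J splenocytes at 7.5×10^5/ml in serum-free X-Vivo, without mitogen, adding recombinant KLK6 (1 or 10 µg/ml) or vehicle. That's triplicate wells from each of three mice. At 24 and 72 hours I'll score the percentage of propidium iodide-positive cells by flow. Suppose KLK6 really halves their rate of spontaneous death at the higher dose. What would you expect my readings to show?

I'd expect a clearly lower percentage of propidium iodide-positive cells at 10 µg/ml than with vehicle, probably with a wider gap in percentage points at 72 hours than at 24.

Halving the death rate makes the surviving fraction the square root of the control's. As a rough illustration, if vehicle wells are 30% dead at 24 hours, treated wells would be about 16% dead. If vehicle reaches 65% at 72 hours, treated wells would be about 41%. So the dead percentage won't quite halve, especially later. The 1 µg/ml wells will probably fall between the two, or near vehicle if that dose is too low.

Could division be diluting the dead cells and distorting those percentages? That would take a substantial number of new cells, and resting splenocytes without mitogen or serum barely divide over three days. Nothing here suggests KLK6 would change that, so the percentages should track survival. Average the triplicates for each mouse, and you should see the same downward shift in all three.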